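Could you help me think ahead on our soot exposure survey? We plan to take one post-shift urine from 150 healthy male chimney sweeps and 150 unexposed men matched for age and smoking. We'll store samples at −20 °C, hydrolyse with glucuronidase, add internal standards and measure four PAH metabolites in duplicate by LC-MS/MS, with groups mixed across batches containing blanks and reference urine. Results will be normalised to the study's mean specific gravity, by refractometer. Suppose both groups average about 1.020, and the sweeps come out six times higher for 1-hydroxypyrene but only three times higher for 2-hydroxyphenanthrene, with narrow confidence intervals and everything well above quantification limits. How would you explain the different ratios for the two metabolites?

The likeliest explanation is that sweeping adds more pyrene, relative to everyday background, than it adds phenanthrene. Both results point to substantial occupational uptake, and there is no reason to expect equal ratios.

Each ratio is background plus the occupational contribution, divided by background. Your figures mean that work adds about five times the background amount of 1-hydroxypyrene and twice the background amount of 2-hydroxyphenanthrene. Everyone takes in both parent compounds from food, air and any tobacco smoke, but phenanthrene is usually the more abundant in everyday air. It is also more volatile, whereas pyrene is retained more strongly on particles. Soot that is inhaled or left on the skin can therefore deliver a mixture richer in pyrene than the one your controls encounter.

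Metabolism and timing may contribute too. Phenanthrene is divided among several hydroxy isomers and dihydrodiols, so you are measuring only one branch of its metabolism. The two compounds also differ in absorption and excretion rates, and a post-shift sample catches each at a different point in its time course. Your survey would not separate these contributions from the composition of the exposure.

With spot urine, it is natural to ask whether the dilution correction could shape the comparison. For it to shift the fold differences much, the groups would need to differ in urine concentration, and both average 1.020. Moreover, each man's two metabolites are multiplied by the same factor, which cancels in the ratio between them. It cannot explain sixfold against threefold.

I would report each metabolite's geometric mean ratio with its confidence interval, and describe 1-hydroxypyrene as the marker that distinguishes sweeps more strongly from background. The ratios describe relative increases, so they do not mean that sweeps absorb twice as much pyrene as phenanthrene.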